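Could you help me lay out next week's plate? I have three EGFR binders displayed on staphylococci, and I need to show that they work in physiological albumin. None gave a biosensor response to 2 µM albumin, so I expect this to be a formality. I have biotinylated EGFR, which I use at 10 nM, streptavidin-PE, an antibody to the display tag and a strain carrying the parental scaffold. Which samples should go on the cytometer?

The most important addition is a strain displaying an unrelated EGFR binder that does not bind albumin, ideally from another scaffold. High albumin can lift the signal of target binders while leaving your parental strain dark. Without that reference, a lift cancelled by competition would look like perfect tolerance. Support for this effect is narrow, so let your plate establish its size.

Confirm that your tag does not bind albumin. Then run the candidates, reference, parental strain and an irrelevant binder at 0, 10, 100, 300, 450 and 600 µM albumin, keeping EGFR constant. Your biosensor test cannot exclude competition at the upper concentrations.

Look at the controls first. Climbing negatives suggest nonspecific staining. With flat negatives, a climb common to candidate and reference is an assay effect, which you should describe as retained binding.

Next, subtract background, divide by display, and express each value relative to zero albumin. Divide each candidate's fold change by the reference's. A quotient well below one suggests competition. This unvalidated correction assumes proportional enhancement, so match EGFR occupancy where possible and try a second reference.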